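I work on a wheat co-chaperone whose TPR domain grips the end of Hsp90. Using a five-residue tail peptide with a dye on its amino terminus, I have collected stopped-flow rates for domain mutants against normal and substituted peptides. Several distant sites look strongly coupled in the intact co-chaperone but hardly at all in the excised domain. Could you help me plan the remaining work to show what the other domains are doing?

The customary move is to build a mechanism around the biggest differences, but that credits the other domains with something that may depend on your tiny labeled ligand. Distant couplings can vanish with a longer peptide of similar affinity, even after showing up at two ligand positions.

First, extend the peptide to about fifteen residues of wheat Hsp90 sequence. Repeat your interesting cycles, and some near-zero ones, with identical substitutions in both proteins.

Next, obtain Kd = koff/kon, matching phases by conformation. Calculate RT ln[(Kp × Kl)/(Kw × Kpl)], with p, l, w and pl denoting protein mutant, ligand mutant, wild type and double mutant. Note that negative means more than additive weakening.

Then take intact minus excised at each length, with replicates and propagated errors. Anything below about 0.2–0.3 kcal/mol is unconvincing. Build your model on differences that persist, and describe the others as peptide-specific.

Precedent is slim, so your maps may or may not converge. If they change, unlabeled competitors of both lengths can separate added sequence from dye placement.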